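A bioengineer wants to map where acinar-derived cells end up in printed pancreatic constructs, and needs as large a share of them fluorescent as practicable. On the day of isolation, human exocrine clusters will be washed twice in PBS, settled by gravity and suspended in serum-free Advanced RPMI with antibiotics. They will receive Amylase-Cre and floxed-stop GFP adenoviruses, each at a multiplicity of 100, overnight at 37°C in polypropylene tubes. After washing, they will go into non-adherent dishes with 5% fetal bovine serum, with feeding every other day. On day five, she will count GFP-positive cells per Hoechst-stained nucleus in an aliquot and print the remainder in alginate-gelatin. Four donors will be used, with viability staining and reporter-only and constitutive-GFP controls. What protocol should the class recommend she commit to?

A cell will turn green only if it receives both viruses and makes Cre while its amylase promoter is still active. How much of that activity survives a night at 37°C? Warm acinar cells rapidly lose amylase expression, so the promoter risks fading during delivery. Chilling might preserve it, but reasoning cannot say whether infection would succeed. Limited experimental evidence indicates that it does, and that overnight cold exposure labels more cells, approaching 30% at best. A few cold hours are unreliable.

She should therefore change the transduction temperature. On isolation day, she should suspend the washed, intact clusters in cold serum-free medium, add each virus at a multiplicity of 100, and refrigerate overnight at 4–8°C. Next morning, she should wash, add medium with 5% serum and culture at 37°C. GFP appears only after rewarming, so she should count and print after five warm days.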